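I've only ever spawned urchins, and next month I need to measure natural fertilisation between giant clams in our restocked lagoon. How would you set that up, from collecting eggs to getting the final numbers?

I'd catch eggs from individual clams' plumes, wash away the sperm immediately and score cleavage. Unlike urchins, giant clams give you no obvious fertilisation envelope, and they are hermaphrodites, releasing sperm before eggs, so selfing is possible.

- Tag, map and take a mantle snip from the adults, then watch from afternoon to dusk around your species' local spawning dates. Aim for ten or more egg releases over several days, recording current and distance to clams releasing sperm.
- Take three samples per release with large syringes, about a metre downstream. Add later samples, following a dye patch, because early capture cuts sperm exposure short. Record each sample's time since release.
- Rinse the eggs, which are about 100 µm across, on submerged 40 to 50 µm mesh. Do this within seconds if possible, since fertilisation in the syringe inflates your result. Use seawater filtered to 1 µm and stored for a day.
- Give a separate portion dilute sperm from another clam to check egg viability. Also rinse some eggs caught right at the siphon, as a check on fertilisation during handling. These can miss selfing in the plume, so a blank doesn't rule it out.
- Incubate at under 20 eggs per mL, shaded at lagoon temperature, for two to three hours. Once embryos reach four to eight cells, fix a subsample in 4% buffered formalin in seawater. Rear the rest for two days and store them in ethanol, like the snips.
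- Score 200 eggs per sample as normally cleaving, abnormal or uncleaved. Divide cleaving eggs by the total, reporting abnormal ones separately because they may reflect polyspermy.

Your replicate is the clam. Estimate the mean and confidence interval with a binomial mixed model, using clam and sample as random effects, then add distance to the nearest sperm source. Report this as an upper bound on fertilisation between clams. If it's only a few percent, it could all be selfing, so genotype larvae and adults and multiply by the outcrossed fraction.

If nothing spawns, injecting about 1 to 2 mL of 2 mM serotonin into the gonads of a few clams may start things, but it often yields only sperm, and those events must be reported as induced. Rehearse beforehand, and stay with any clam that stops releasing sperm, as eggs can follow an hour or so later.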